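Anyone mapping a bacteriophage genome would assume that its end lies where sequencing reads pile up and their depth abruptly changes. With Ion Torrent sequencing, both signs can fall short of the real end. The reason is unknown, but they derive from one DNA preparation and shift together.

Sports scientists are similarly reassured when light sensors at two distances report the same muscle oxygen level. Both look through fat, however, which probably mutes the change in each. In either field, the second measurement is exposed to whatever misled the first.

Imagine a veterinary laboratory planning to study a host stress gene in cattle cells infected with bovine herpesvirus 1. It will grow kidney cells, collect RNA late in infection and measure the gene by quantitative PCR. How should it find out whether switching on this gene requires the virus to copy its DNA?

Drugging the copying enzyme and using a virus that lacks it seem like separate tests, but one side effect could fool both. The disabled enzyme is their equivalent of the shared preparation or the fat: fewer genomes means less viral RNA, so copying could get undeserved credit. Such tests mislead with human herpes simplex virus, possibly for this reason, which justifies checking its cattle relative.

The laboratory should add an existing mutant that fails to replicate for another reason, such as lacking the counterpart of the herpes simplex regulator ICP4. It must verify that genomes stay unamplified and that viral RNA remains plentiful, comparing all infections against added RNA standards. If that mutant switches the gene on, copying is not required.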